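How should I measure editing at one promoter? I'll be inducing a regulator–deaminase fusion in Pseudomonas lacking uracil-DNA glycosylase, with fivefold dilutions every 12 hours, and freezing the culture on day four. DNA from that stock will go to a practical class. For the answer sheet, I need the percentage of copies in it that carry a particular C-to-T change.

Several days of passaging can reshape a population if some members carry changes that slow their division. With these fusions, editing can be highest around 24 hours and lower afterwards, probably because edited cells are overtaken. Someone mapping binding sites could lose targets that way.

It may well happen in your flask too, but your question is what the frozen stock contains. Any decline before freezing is already part of the correct answer, and an earlier sample would describe DNA that your students will never see.

Extract DNA directly from the stock, amplify the promoter and sequence the amplicon deeply. Divide edited reads by total reads at that base, and give the class aliquots of the same preparation.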